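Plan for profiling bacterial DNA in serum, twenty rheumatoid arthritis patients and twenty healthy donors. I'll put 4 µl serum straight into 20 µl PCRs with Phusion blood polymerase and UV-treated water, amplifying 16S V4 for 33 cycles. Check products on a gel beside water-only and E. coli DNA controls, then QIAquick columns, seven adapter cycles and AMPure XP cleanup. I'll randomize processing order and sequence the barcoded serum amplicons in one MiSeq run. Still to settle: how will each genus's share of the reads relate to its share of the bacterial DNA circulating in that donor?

The read shares will probably bear little relation to the shares circulating in each donor, because much or most of the bacterial sequence is likely to come from reagents and handling.

Serum from people without bloodstream infection contains very little bacterial DNA. As a rough estimate, 4 µl might hold anywhere from no amplifiable 16S copies to a few tens. Polymerase, buffer and primers can supply as many or more, and UV treatment of the water leaves those untouched. Venepuncture and collection tubes add further DNA. Forty total cycles will make libraries from this background, while the few real templates will be sampled erratically.

A blank water lane would not establish that the serum products are real, since faint products can be invisible and serum changes amplification efficiency. Human mitochondrial DNA may also amplify. Randomizing the order protects the group comparison from batch bias, but cannot identify where reads originated.

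Change the plan before using the samples. Carry several water controls and mock collection blanks through every step, and sequence them even without bands. Include a diluted mock community, and measure 16S copies in sera and blanks by qPCR. Extract from a larger volume, around 1 ml, with matching extraction blanks. Interpret only genera that reproducibly exceed the blanks in absolute amount. If the sera do not exceed background, report that no circulating profile could be resolved.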